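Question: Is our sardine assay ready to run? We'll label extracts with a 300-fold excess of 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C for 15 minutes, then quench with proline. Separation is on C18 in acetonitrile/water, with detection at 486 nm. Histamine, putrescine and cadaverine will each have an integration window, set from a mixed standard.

Best answer: Most people would ask about incomplete labelling, but your excess, pH and heating take care of it.

My concern is the assumption that a finished reaction means a single product. Other susceptible groups can divert material into forms that nobody counts. When venom enzyme digests a radioactive phospholipid, for example, some product can lose its labelled phosphate, probably to a contaminating enzyme, so one clean spot overstates the yield. Your susceptible group is probably histamine's imidazole ring. One window would miss part of its signal, and cadaverine could read high.

So it isn't quite ready. Linear amines give one peak each, but fully labelled histamine can give three, far apart, all doubly labelled and all showing pyrene excimer fluorescence. Inject histamine alone against a reagent blank, and find every peak that grows with concentration. Separate the one just after cadaverine to a resolution of at least 1.5, then sum the histamine areas in both standards and extracts.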